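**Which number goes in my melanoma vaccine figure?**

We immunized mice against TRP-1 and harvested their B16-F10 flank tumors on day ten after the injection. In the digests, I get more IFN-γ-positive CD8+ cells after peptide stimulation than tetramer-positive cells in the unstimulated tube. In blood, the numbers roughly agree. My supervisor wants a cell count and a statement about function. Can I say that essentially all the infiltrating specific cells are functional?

Stop using the tetramer count as your total, and show both numbers side by side. A cell needs adequate receptor density and affinity to hold tetramer, and newly vaccine-primed cells against a self antigen may fall short in tumors. Several hours in concentrated peptide can nevertheless coax a little IFN-γ from them. Your positives could be substantially impaired.

For each mouse, remove background and take tetramer % ÷ IFN-γ %. Your pattern, about one in blood and less in tumor, suggests that the tetramer is missing cells. Flipping the ratio does not give a percent functional.

For the statement about function, dilute peptide in tenfold steps and express each response relative to that sample's highest dose, making sure the curve levels off. Earlier falloff in tumor means poorer avidity. Then check whether tumor responders have dimmer IFN-γ, less TNF-α, and less surface CD107a than splenic ones.

This explanation is inferred from limited evidence, so digest some spleen exactly like tumor to see whether processing creates the gap. Even your higher count may be incomplete.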